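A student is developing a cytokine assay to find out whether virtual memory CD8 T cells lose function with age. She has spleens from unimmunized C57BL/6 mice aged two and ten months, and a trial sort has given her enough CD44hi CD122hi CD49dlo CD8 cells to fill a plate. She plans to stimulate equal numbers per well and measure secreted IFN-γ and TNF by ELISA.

**1. The usual approach is to plate the whole sorted gate. What is wrong with that?**

The gate includes Ly49+ Helios+ regulatory cells, which secrete little or none of either cytokine and are most abundant in middle age. Equally filled wells may thus hold unequal numbers of virtual memory cells, and dilution could pass for lost function.

**2. How should she sort instead?**

She should add anti-Ly49 clone 14B11 in a dedicated channel and set its cutoff using naive CD8 cells as negatives and NK cells as positives. From each mouse's gate, she should collect Ly49− and Ly49+ cells separately, plate equal numbers, and compare ages using the Ly49− wells. Rescaling pooled ELISA values is no substitute, since some Ly49+ cells lack Helios and can make cytokines.

**3. What should she verify, given that results vary between laboratories?**

She should confirm strong Helios enrichment in a fixed sample of the Ly49+ cells at both ages, and see whether their wells really yield less cytokine in her hands.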